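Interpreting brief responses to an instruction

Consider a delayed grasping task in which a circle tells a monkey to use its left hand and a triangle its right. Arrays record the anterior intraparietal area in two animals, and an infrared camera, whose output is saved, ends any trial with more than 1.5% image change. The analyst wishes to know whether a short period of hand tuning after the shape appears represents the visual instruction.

Begin by decoding the instruction from the hand motion left in accepted trials, one animal at a time. Movements too slight to end a trial can be instruction-specific and may generate tuning that looks visual. Reference each hand's position and luminance to pre-cue values, apply cross-validated linear discriminant analysis across cue and delay, and test against permuted labels. Next, see which animals show the transient. If it occurs only where motion is informative, report it as possibly movement-related, though two animals cannot establish causation. Its presence alongside chance decoding argues against movement the camera can see.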